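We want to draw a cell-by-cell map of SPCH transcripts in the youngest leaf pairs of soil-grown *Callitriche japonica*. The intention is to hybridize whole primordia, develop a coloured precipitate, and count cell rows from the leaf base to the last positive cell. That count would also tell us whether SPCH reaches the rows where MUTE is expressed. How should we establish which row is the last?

Start with what makes a cell look positive. It must contain transcript at that stage, the probe must hybridize, antibodies must bind, and the resulting signal must be visible through the tissue. The last visible cell therefore depends on both the biology and the procedure.

Here the distinction matters. Colour shows SPCH only at the very base of *C. japonica* primordia, while tyramide fluorescence with clearing and confocal imaging also shows apical cells overlapping MUTE. Colour might be less sensitive, but stage, hybridization, antibodies, clearing or optics could also contribute. The steps follow from those possibilities.

1. Expression changes as leaves grow, so select a single batch of primordia matched for size.
2. Preparation could alter the signal, so prepare and hybridize them all by the fluorescence protocol with the same DIG-labelled probe. Dividing them only at detection leaves detection and imaging as the things being compared.
3. You need a baseline, so give one portion the usual colour development.
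4. Faint cells might emerge with time, so develop a second portion for longer.
5. Fluorescence is known to work as a complete procedure, so copy all of it for the third portion. Apply mouse anti-DIG and goat anti-mouse antibodies, amplify with Alexa Fluor 488 tyramide, leave for two days in 1% Calcofluor White in ClearSee, and image confocally.
6. Each treatment has its own background, so give each a sense control. Call a cell fluorescent only if it has clustered granular dots that the control does not.
7. Count rows to the last positive cell in all three portions.

Equal counts mean that usual development places the edge as well as fluorescence for this probe, stage and preparation. If longer development reaches the same additional cells with a blank control, that inexpensive change may suffice. If only fluorescence reaches them, detection or imaging is implicated, and you should take the last row from the fluorescence map.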